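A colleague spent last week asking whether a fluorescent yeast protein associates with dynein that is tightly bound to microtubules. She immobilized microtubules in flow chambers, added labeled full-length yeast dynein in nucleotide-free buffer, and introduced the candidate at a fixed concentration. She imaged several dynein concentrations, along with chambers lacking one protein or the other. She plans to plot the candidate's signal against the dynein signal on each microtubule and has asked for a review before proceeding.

Her plan is sound, and the dynein needs no redesign.

The binding state becomes doubtful when the microtubule-binding domain is cut from the motor and its shortened stalk is fused to seryl-tRNA synthetase. In those constructs, four residues at the junction can change how the stalk helices align. A Dyn1 3015–3309 fusion adopts the weak state and can partly conceal an interaction. The remedy there is to graft 3097–3220 onto the synthetase's own helices or to use a disulfide-locked 3019–3309 fusion.

She used full-length dynein. Its stalk runs uninterrupted into the motor ring, so the nucleotide state governs its conformation, and leaving out nucleotide gives strong binding. She can carry on with the ordinary analysis.

1. Trace the microtubules without looking at the candidate channel, so that bright patches do not bias the selection.
2. Measure the mean intensity of both proteins along each trace and subtract the nearby background. Compare only images taken with identical settings.
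3. Use the dynein-only chambers to correct for fluorescence leaking into the candidate channel.
4. Use the candidate-only chambers to establish how much binds without dynein. Only signal above this baseline suggests recruitment.
5. Plot the corrected candidate signal against bound dynein, as she intended. The concentration added to a chamber is a poorer guide to how much motor is on its microtubules.
6. Repeat with independent preparations and estimate uncertainty across those repeats, since microtubules in one chamber share the same handling.

A reproducible rise in candidate signal with bound dynein would support association with the strongly bound motor. It would not identify the contact site or establish a preference for that state, but she is claiming neither. Her present protein and planned analysis answer the question she asked.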